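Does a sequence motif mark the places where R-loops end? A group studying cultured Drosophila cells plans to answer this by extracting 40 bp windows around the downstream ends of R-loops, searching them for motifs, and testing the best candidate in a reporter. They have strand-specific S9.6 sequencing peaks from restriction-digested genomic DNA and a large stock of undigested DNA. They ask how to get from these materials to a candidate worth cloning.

**1. What would a motif search on the present peaks probably find?**

It would probably find the recognition sequences of the restriction enzymes. Most peak edges lie where those enzymes cut, so a 40 bp window can miss the biological junction entirely. The group needs new boundary coordinates first.

**2. What experiment supplies suitable windows?**

Treat the stored DNA with mung bean nuclease, using 5 U per 100 µl at 37 °C overnight. This enzyme strips away the unpaired strand and severs the junctions while mostly preserving the RNA–DNA hybrid. S1 nuclease is not interchangeable with it. S1 tends to give poorer strand-specific maps and can displace boundaries even in short digests, which would put the wrong sequence in the windows. There is no established offset to subtract, although different reaction conditions might improve it.

Follow digestion with phenol-chloroform purification, sonication to around 250 bp, S9.6 capture, and single-stranded DNA library preparation. After sequencing, center the windows on pileups of read starts, ignoring the dispersed starts left by sonication. Orient the windows by strand and search against background sequences of similar composition.

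The 5 U figure belongs to TaKaRa enzyme with Arabidopsis DNA. For a different source or load, bracket that dose and select one that sharpens ends and keeps familiar peaks.

**3. What must hold before they clone a candidate?**

The peaks must vanish when DNA is first treated with RNase H. They should also agree in location and strand with a restriction library prepared at the same time, while being mostly narrower and having far fewer ends within 5 bp of restriction sites.

Accuracy close to one nucleotide has little validation, so the group should measure it on a synthetic half R-loop. They expose 10 ng to 20 U at 37 °C for ten minutes, immunoprecipitate, sequence, and confirm that first bases cluster at the known junction. Even then, genomic ends are averaged over cells and depend on S9.6, so a motif's exact spacing remains provisional.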